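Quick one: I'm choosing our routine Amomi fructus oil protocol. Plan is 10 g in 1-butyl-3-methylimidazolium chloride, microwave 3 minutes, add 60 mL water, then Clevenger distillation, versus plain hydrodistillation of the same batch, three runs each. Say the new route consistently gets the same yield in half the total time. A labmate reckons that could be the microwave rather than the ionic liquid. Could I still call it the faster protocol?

A Clevenger trap measures the amount of volatile, water-immiscible liquid that distils over, regardless of what released it from the fruit. Microwave heating could well rupture the oil cells, and if the ionic liquid contributed nothing, the same yield might still arrive in half the time. The labmate could therefore be entirely right about the mechanism. However, the comparison is between two complete protocols, and the microwave is part of one of them. Even if it explained the whole gain, that protocol would still be faster.

The claim would suffer if something other than essential oil inflated the reading. The imidazolium salt is effectively nonvolatile and dissolves in water, so it will not collect as an oil layer. Severe overheating could produce chlorobutane, methylimidazole or scorched plant volatiles. With roughly a few tenths of a millilitre of oil expected from 10 g, these would need to contribute tens of microlitres to matter. Methylimidazole would stay mostly in the water, and substantial decomposition would usually come with charring or an off odour. With the temperature kept moderate, such products are unlikely to explain a consistently matching yield. A GC comparison of bornyl acetate, camphor and borneol is sensible before routine adoption, since equal yield does not guarantee equal composition.

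So yes, it can be called the faster protocol, provided both clocks include preparation and heating, and plain distillation was not simply left running after its yield had levelled off. Suitable wording is that microwave-assisted ionic liquid pretreatment followed by hydrodistillation gave the same yield in half the total time. A microwave run with water alone is needed only to credit the ionic liquid specifically, or to find out whether it could be dropped to save money.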